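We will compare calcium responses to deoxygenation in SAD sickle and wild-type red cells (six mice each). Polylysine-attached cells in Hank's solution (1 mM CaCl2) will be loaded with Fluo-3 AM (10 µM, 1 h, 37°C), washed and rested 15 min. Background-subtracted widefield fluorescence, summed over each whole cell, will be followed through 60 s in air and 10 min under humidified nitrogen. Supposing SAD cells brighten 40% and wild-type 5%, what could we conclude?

Each cell's signal will be expressed relative to its own baseline in air, which removes differences in dye loading. We will average cells within each animal and compare the six SAD means with the six wild-type means.

Fluo-3 is read at a single wavelength, so we must consider whether anything besides calcium could brighten it. Deoxygenated sickle cells can lose potassium and water, and the resulting shrinkage would concentrate the dye. That would matter if we measured mean pixel intensity or a thin confocal section. However, widefield imaging collects light through the full depth of a red cell, and we sum over its whole area. Water loss leaves the number of dye molecules unchanged, so the same dye occupies a smaller space and gives about the same total. Shrinkage therefore cannot plausibly produce a 40% rise.

Deoxygenation also alters light absorption by haemoglobin, but both genotypes share this effect, along with the illumination and gas flow, and together these leave only a 5% change in wild-type cells. Because the dye is uncalibrated and its response is nonlinear, we will report relative fluorescence without converting it to a calcium concentration.

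If the difference is consistent across mice, we will conclude that deoxygenation raises free cytosolic calcium in SAD red cells, with little or no response in wild-type cells, as expected if sickle haemoglobin polymerization opens a calcium-permeable pathway.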